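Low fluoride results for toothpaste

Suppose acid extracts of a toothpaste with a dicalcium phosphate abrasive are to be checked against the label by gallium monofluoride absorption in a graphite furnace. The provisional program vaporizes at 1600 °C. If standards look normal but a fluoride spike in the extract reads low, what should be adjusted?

The usual response is to add heat to release more fluoride. However, GaF response falls beyond about 1200 °C, and overheating aggravates interference. In simple solutions at 0.1 mg/L fluoride, roughly one fifth of the recovery disappears with 200 mg/L calcium at 1600 °C, against virtually none at 1300 °C. Capture of fluorine by atomized calcium is the likely explanation. Phosphate errs the other way, also more strongly when hot.

Reduce vaporization to about 1300 °C. This is an incomplete cure, so dilute to near 0.1 mg/L fluoride and use standard addition for leftover changes in response. Screen the spectrum at 211.248 nm for phosphate overlap, which additions cannot remove.

The effects in toothpaste may differ from those in simple solutions. Prepare one fluoride solution with the extract's calcium level and another with its phosphate level, so that the biases cannot offset each other. Determine replicate recoveries at both settings, using acid-matched standards at each. Unless the hotter program is validated for this paste, do the label check at 1300 °C.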